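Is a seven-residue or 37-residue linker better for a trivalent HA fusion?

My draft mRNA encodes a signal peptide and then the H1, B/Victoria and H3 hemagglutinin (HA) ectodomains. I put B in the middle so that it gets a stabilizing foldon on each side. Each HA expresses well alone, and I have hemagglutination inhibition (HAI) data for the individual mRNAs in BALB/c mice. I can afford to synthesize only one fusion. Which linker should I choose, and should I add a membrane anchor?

Best answer: Spend your one synthesis on a different order, with B immediately after the signal peptide, then H3, then H1. That is likely to matter more than either choice you asked about.

Sandwiching B between foldons sounds protective, but B HA can elicit weaker HAI when another antigen precedes it, even with that arrangement and generous linkers. The HA following it sometimes suffers as well. Influenza A HAs cope with downstream positions, and anything you add later should go on the C-terminal end.

Using a foldon at each junction is fine. Flank each with glycine-rich linkers and default to the 37-residue one after it, although any advantage over seven residues is uncertain. Secreted and anchored two-HA fusions behave similarly, so staying secreted is reasonable.

The ordering evidence covers just one B/Victoria strain in mice, so check yours. Once you see full-length secretion, run the fusion beside your separately encoded HAs. For each strain, report 2^d and its confidence interval, where d is the mean log2 HAI titer for the fusion minus that for the separate mRNAs.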